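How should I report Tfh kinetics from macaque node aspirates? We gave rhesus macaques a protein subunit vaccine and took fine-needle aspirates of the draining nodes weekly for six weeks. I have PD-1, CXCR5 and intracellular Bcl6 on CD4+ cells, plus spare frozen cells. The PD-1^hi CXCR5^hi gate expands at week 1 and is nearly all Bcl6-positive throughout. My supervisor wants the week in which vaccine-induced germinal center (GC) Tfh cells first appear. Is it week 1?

You can't tell yet. In mouse nodes draining an influenza infection, that gate is occupied before there are GCs. The cells score as Bcl6-positive, but have only about as much as intermediate PD-1+ CXCR5+ cells. The much higher level comes later and depends on B cells. Other groups have had mixed results, and macaques may differ, so test this on a few animals' samples first.

Steps 1 and 3 are the most likely to change your answer.

1. Establish when GCs appear. Thaw cells and count GC B cells, preferably vaccine-specific ones, since older GCs may be present. Image a biopsy if possible. In macaques, look for Bcl6+ Ki-67+ IgD-negative areas in place of the mouse GL7 stain.
2. Set CXCR5-negative, intermediate and high gates and leave them unchanged across weeks. Use antigen-specific cells where feasible, and replace mouse CD44 gating with a suitable memory marker such as CD95.
3. Replace percent positive with Bcl6 mean fluorescence intensity (MFI), keeping staining and instrument settings consistent.
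4. Work out (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). A value near 1 suggests the early stage, and mature GCs should bring a large increase. Show the raw MFIs as well, because a falling denominator also raises the ratio.
5. Report the first week when GCs are demonstrable and Bcl6 stands clearly above intermediate. Plot the cells' frequency against GC B cells to see whether they move together.
6. Once expansion settles, stain for Tigit and IL-7Rα. In mice, Tigit+ IL-7Rα-negative intermediate cells tend toward GC-Tfh and the reverse phenotype toward memory. See whether Bcl6 ranks Tigit-negative, Tigit+, then GC-Tfh in ascending order. Skip this early on, when almost all responders may express Tigit.

Bcl6 may drop again as GCs wane. Also, weekly snapshots won't show that the week 1 cells themselves became GC-Tfh.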